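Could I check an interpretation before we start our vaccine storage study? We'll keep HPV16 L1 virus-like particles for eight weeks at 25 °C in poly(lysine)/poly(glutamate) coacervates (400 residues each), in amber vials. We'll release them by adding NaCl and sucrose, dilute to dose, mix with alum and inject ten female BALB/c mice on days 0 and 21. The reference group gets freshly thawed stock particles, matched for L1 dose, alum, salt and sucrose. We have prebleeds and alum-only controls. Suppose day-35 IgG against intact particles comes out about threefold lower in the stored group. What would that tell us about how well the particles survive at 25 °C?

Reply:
The answer depends on what else could separate your two groups. You have matched L1 dose, alum, salt and sucrose, and the prebleeds and alum-only mice cover background binding. Mouse variation matters, but ten per group should usually resolve a threefold difference, albeit with a wide interval. Intact particles are also a sensible coating antigen, since they favour the conformational antibodies you care about.

What remains is the coacervate itself. Fresh stock is a good reference when the stored sample differs only in its history, but adding salt dissolves your droplets without removing either polymer. Only the stored group will receive polylysine and polyglutamate. Chains of 400 residues associate strongly, so they may complex again when you dilute the salt. Polylysine may also bind the capsids, while polyglutamate can compete for positively charged sites on aluminium hydroxide. These effects could lower the response to perfectly intact particles. Alternatively, the polymers could act as an adjuvant or depot and conceal substantial damage. Encapsulation and release might also cost you particles before any storage has occurred.

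Nor does titre scale directly with surviving antigen. HPV particles are very immunogenic, and two injections with alum can approach a plateau, where a large loss of antigen changes IgG only modestly. Threefold lower therefore cannot be read as one third surviving.

Your result would show that the stored formulation, as injected, is less immunogenic than fresh stock, while leaving survival at 25 °C unresolved. I am confident of that ambiguity, although polymer interference is only a risk, and I cannot predict its direction.

I would add one group of ten mice given the same particle lot, freshly encapsulated and released just before each injection, with identical polymer content and handling. Make that your storage comparator. If it matches the stock while the stored group falls, the eight weeks cost you potency. If it falls equally, the deficit points to formulation or processing, with no storage loss detectable at this dose.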